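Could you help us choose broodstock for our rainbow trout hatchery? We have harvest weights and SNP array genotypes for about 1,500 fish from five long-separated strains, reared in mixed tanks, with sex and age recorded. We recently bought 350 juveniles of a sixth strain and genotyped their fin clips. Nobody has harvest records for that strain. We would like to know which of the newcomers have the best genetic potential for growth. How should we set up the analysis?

Use genomic BLUP, and keep strain labels and principal components (PCs) out of the fixed effects. With the sixth strain absent from training, these familiar corrections can spoil comparisons even between two of its own fish. A strain factor usually takes a modest toll, probably because differences among strains carry information about alleles that vary among your juveniles. PCs usually matter little, but their slopes are unshrunk, and extrapolating them can occasionally remove several tenths from the predictive correlation.

1. Correct weights for tank, sex and age. Do not center them within strains, since that erases the genetic differences you want to retain.

2. Build G = XX′/[2Σp(1 − p)] for all six strains, where X contains centered allele counts and p denotes allele frequencies. Fit y = μ + u + e, with Var(u) = Gσ², and sort the juveniles by predicted u.

3. Train on four measured strains and predict the fifth, rotating through all five. Calculate the correlation with adjusted weight inside each omitted strain, for this model and any rivals. Look at the largest loss as well as the mean, and change models only for a consistent advantage. A tie under random cross-validation settles nothing, because those folds never present an unfamiliar strain.

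4. Remove the leading PCs' contribution from G and see how strongly the juveniles remain related to the measured fish. Sparse links call for extra caution before you cull.

5. If you suspect strain-specific marker effects, try multiplying XX′ elementwise by a Matérn correlation function of distances in leading PC space. Estimate its scale and shape by restricted maximum likelihood from several starting values. Require a strong improvement in fit, such as a lower BIC, plus support from step 3. This criterion was devised after the fact, and the model can predict much worse when fit improves only slightly.

Support for this advice is limited and mixed, and weaker structure may bring smaller penalties, so let step 3 verify it in your trout.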